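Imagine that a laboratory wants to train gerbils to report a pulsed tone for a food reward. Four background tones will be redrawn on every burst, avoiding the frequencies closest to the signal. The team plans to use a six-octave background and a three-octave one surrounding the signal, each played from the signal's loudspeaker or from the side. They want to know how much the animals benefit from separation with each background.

Question 1. Is the density forecast enough for setting the narrow background's starting level?

It may be far too low. The formula, 10 log10(old width / new width), using octaves outside the protected band, gives about 4 dB. In young, normal-hearing humans, the rise averages about 20 dB. Its cause is unknown, and listeners, practice and density could contribute. For gerbils, it is a reason to leave room and check.

Question 2. How should the team check?

They should interleave quiet, wide, narrow and density-matched wide conditions in a few animals, with sources co-located, allowing for the matched background's higher total level. The 20-dB allowance goes only if the gap vanishes without matching. If matching closes it, they should control the tones near the signal.

Question 3. How should the benefit be calculated?

Each animal should get both ranges, interleaved, with thresholds expressed relative to quiet. Release is the co-located minus the separated threshold, and small values need checking for floor effects. Sharing a baseline would confuse range with location, so the team should measure one for each background.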